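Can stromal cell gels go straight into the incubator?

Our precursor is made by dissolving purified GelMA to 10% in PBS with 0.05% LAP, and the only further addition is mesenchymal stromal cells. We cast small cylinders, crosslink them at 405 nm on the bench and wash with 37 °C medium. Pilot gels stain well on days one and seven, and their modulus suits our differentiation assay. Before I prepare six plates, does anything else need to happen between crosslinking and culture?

No, your warm wash followed by incubation is appropriate.

What decides this is the ingredient list. Some precursors include a small toxic comonomer, such as dimethylacrylamide. A brief exposure can solidify those mixtures while leaving the bulk of that compound loose around the cells, and its toxicity climbs steeply with temperature. Such gels should be crosslinked and washed near 4 °C, and warmed only afterwards.

You have purified GelMA, initiator and buffer. The reactive groups are attached to large gelatine chains, and there is no comonomer to clear before warming. Your healthy later stains fit with that, since they would reveal delayed death that an immediate stain misses.

Refrigeration could even disturb your assay. At 10%, GelMA with LAP tends to come out stiffer when chilled before illumination, so you would need to standardise the cooling period and establish the modulus again.

Prepare the six plates as you did the pilot. Harvest cells for each batch so they aren't left waiting, hold bench time and light dose steady, and include spare cylinders for your usual viability and mechanical checks.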